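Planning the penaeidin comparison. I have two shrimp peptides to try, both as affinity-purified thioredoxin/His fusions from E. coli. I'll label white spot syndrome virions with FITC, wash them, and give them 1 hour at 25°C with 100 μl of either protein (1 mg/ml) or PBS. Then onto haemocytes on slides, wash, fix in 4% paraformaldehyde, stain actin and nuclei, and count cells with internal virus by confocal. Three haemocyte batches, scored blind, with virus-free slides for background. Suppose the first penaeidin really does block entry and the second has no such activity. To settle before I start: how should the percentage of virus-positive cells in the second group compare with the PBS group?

Let's list what the second group receives that the PBS group doesn't: an inactive penaeidin, its thioredoxin/His tag, and whatever came through the purification. The virus and its labelling are shared, so those should cancel.

Could the tag itself hinder entry? At 1 mg/ml we have roughly 40 to 50 μM fusion, enough for even a weak interaction to matter. But thioredoxin is small, soluble and somewhat acidic, with no particular reason to bind the envelope or its receptors, and we aren't supplying a reducing system to keep it attacking disulfides. To mimic a blocker it would have to cover much of the virus's attachment machinery, which seems unlikely. Both fusions also carry it, so it would not readily explain a difference between them.

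Then we have carryover from E. coli. Elution buffer is easily removed by dialysis into PBS. Endotoxin deserves more attention, because haemocytes respond to it and PBS contains none. It could shift uptake either way, and heavy contamination could cause degranulation or cell loss. To erase or imitate a strong block, though, it would have to change substantially the fraction of cells taking up any virus during a short exposure. A modest shift seems likelier, and our actin and nuclear stains should reveal gross damage. We can reduce endotoxin during purification and add each protein to some virus-free slides to check the cells.

So we should expect the second group to have about the same percentage of virus-positive cells as PBS, with the first clearly below both. We have no good reason to predict a substantial drop from the tag. An identically purified tag-only sample would help interpret any unexpected shift, but under your supposition the second fusion already serves as a well-matched negative control.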